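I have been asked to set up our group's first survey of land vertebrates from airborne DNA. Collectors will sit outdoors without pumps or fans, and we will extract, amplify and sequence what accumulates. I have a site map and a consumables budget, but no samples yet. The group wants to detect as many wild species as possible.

My instinct is to buy something sticky, yet a particle only counts if its DNA gets through extraction and PCR. Adhesive plate seals produce non-specific bands that resist troubleshooting, and paraffin gauze could cost me around half my taxa.

I will therefore buy dry sterile cotton gauze and DNeasy Blood & Tissue as a pair, because substituting the kit can cancel cotton's advantage. That advantage is not widely established, so my first outing will include cotton and paraffin of matching size, with randomly allocated kits, scored by wild taxa per collector.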